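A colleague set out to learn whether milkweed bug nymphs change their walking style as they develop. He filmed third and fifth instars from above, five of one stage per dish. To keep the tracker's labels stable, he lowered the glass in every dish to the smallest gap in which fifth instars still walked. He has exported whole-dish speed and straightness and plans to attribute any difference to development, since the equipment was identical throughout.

That attribution would be premature. The bigger nymphs had less headroom, and being able to walk does not mean walking normally. He should refilm independent groups of both stages at two roomier heights, since suitable clearance for these bugs is uncertain. Within each stage, he should divide the difference between height means by the larger standard deviation, seeking magnitudes around 0.2 or less. Edge and centre need separate checks because pooling hides effects. Per-video averages usually tolerate label swaps, as correcting a few clips can confirm, so headroom should take priority.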